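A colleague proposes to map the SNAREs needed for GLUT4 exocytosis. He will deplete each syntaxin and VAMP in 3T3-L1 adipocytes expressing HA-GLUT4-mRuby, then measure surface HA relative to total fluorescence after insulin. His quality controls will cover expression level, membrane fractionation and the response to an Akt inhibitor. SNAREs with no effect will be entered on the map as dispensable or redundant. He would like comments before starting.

The weak point is the list of dispensable SNAREs. A 3T3-L1 reporter can pass all three controls and still largely miss knockdown effects on endogenous surface GLUT4, as at least one line does. Invoking redundancy could then bury a real requirement. To keep his line, he should first show that Rab10 and Trarg1 siRNAs reduce its surface/total ratio as much as the endogenous ratio in parental cells, and then repeat key negatives in those cells. For so small a panel, I recommend using parental adipocytes throughout, with LM048 surface staining and a total GLUT4 measurement.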